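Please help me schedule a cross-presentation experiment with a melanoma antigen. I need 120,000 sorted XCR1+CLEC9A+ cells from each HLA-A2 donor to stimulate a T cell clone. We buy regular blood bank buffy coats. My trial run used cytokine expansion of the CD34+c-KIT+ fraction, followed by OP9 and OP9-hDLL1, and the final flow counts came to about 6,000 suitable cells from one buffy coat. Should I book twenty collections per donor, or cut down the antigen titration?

Do neither yet, because that yield may say more about the culture than about what a buffy coat can supply. Blood bank donors are not mobilized. Their progenitors can fail to expand in cytokines, and OP9-based layers may support them poorly. Going directly onto human bone marrow mesenchymal stromal cells (MSCs) with OP9-hDLL1 can lift live yield by about an order of magnitude, to roughly 100 cells per progenitor, while raising the cDC1-like fraction.

Build the schedule around this pilot:

1. On day −1, detach both feeders using 0.05% trypsin and irradiate them (MSCs, 16 Gy; OP9-hDLL1, 30 Gy). Combine them 3:1, at 2,250 plus 750 cells per well, in round-bottom 96-well plates. The base medium is IMDM, 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.
2. On day 0, wash the layer gently and put in 1,000 newly sorted CD3−CD19−CD34+c-KIT+ cells per well, with no prior expansion. Add FLT3L to 100 ng/mL, SCF, TPO and GM-CSF to 5 ng/mL apiece, IL-7 to 1 ng/mL and M-CSF to 0.5 ng/mL.
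3. Run your old feeders alongside. Support for the switch is thin and findings differ from lab to lab, so you need your own comparison.
4. Refresh half of the complete medium every sixth or seventh day.
5. On days 14, 17 and 21, count XCR1+CLEC9A+ cells. They are only part of the broader cDC1-like population, so total expansion will overstate your supply.
6. Sort on the best day and measure recovery. Sorting keeps cDC2-like and monocytic cells from contributing to the T cell response, which selection on CD141 alone would not ensure.
7. Calculate progenitors = 120,000 ÷ (gated yield per progenitor × recovery).

For illustration, a gated yield of 10 and a recovery of 0.5 would require 24,000 progenitors in 24 wells. At about 15,000 progenitors per 100 million mononuclear cells, that takes 160 million mononuclear cells, which one buffy coat usually provides. Book collections once you have your own figures.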